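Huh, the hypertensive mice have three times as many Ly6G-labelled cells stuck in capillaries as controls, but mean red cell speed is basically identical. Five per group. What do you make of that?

Both results can be true, and my best bet is that too few capillaries are blocked to move the mean detectably. If stalls rose from 0.5% to 1.5%, for example, nearly every vessel would still flow, and five mice per group could easily miss a 10 to 15% change in speed.

I would check these explanations in order.

1. The speed measurement may leave out the affected vessels. Line scans usually sample flowing capillaries, which can even speed up as blood diverts. Include stalled segments as zeros in proportion to their frequency, and compare distributions, especially the slow tail.

2. Stuck cells may not be stopping flow. Score each segment for red cell movement as well as Ly6G signal, and report stalls as a percentage of segments examined. Time them too, since more frequent stalls and longer stalls both raise a snapshot count.

3. Equal speed may hide unequal perfusion. Higher pressure can offset higher resistance, and hypertension can reduce capillary density. Measure diameter, red cell flux and perfused length per volume.

4. The hypertensive mice may simply have more circulating neutrophils. A blood count will show whether that could account for a threefold rise, or whether retention per cell has increased.

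5. The label may have narrowed the gap. Even 0.1 mg/kg of anti-Ly6G may weaken adhesion and free some stalls. Controls have few to lose, so equal dosing would not cancel this. The evidence is mixed in amyloid mice, and the effect needs checking in hypertension.

Start by rescoring your existing stacks blind, which addresses much of the first three without new animals. Plot one point per mouse to see whether one or two drive the effect, and put a confidence interval on the speed difference.

Next time, choose 20 to 30 capillaries per mouse by a fixed rule and record blood pressure under imaging conditions, because anaesthesia can shrink the difference between groups. Record speed and stalls with plasma dye alone, then add anti-Ly6G at around 0.1 mg/kg and repeat in both groups, with vehicle controls, to see whether labelling changes them. To test causation, measure the same vessels before and after about 4 mg/kg, against an isotype control.

For now, you can report more neutrophil retention with no detectable change in mean speed after anti-Ly6G labelling.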